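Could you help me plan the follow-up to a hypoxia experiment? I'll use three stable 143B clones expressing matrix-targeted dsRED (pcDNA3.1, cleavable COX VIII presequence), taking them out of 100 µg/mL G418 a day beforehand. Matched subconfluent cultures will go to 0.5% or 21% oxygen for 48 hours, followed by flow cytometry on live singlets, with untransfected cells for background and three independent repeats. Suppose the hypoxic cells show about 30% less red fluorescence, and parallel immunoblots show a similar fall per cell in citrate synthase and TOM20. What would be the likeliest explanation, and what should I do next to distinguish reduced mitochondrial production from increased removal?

The red signal depends on synthesis, chromophore maturation, removal and dilution by growth. Maturation requires oxygen, and 0.5% supplies roughly 5 µM at best, so some new dsRED could remain dark. However, immunoblot detection of citrate synthase and TOM20 needs no chromophore. Their matching fall leaves little of the 30% for maturation to explain.

A foreign matrix protein could also burden import or respiration. To create this result, that burden would have to deplete mitochondria selectively in hypoxia across three clones. Stable, normally growing clones carrying the same reporter in both arms make this unlikely, and blotting untransfected cells would check it.

The rates matter more for the follow-up. With a doubling time of roughly 20 hours, dilution runs at 0.035 per hour, against perhaps 0.01 for basal degradation. At unchanged growth, a 30% fall in 48 hours needs either about 35% less synthesis or extra removal of about 0.02 per hour. Both are plausible. Slower growth alone would raise content per cell, so division rates must be measured.

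The likeliest explanation is a real decrease in mitochondrial content per cell, probably through HIF-driven suppression of biogenesis, BNIP3/NIX-mediated mitophagy, or both. Cell volume and total protein per cell will show whether it is selective. Next, switch cultures to heavy amino acids as hypoxia begins, and sample at 0, 12, 24 and 48 hours with cell counts and a spike-in standard. Slower accumulation of heavy mitochondrial protein per cell, allowing for turnover, indicates reduced production, whereas faster loss of light protein per culture indicates increased removal. Confirm removal with mt-Keima in parental cells, avoiding dsRED overlap, and test for rescue by BNIP3/NIX depletion. Limit any bafilomycin treatment to roughly 4–6 hours, since two days would be toxic and could itself stabilise HIF.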